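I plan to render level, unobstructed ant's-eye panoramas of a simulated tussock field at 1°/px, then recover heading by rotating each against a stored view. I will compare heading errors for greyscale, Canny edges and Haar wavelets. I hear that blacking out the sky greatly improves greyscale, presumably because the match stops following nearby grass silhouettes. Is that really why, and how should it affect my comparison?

Expect the improvement. In such views, zeroing the sky takes greyscale from about last place to level with Canny and ahead of wavelets. The reason is unsettled. Sky contrast may tie the match to nearby silhouettes, which shift most as you move, or the thresholding may help by altering contrast across the scene.

Either way, raw greyscale alone would flatter your feature encodings. Zero the sky in both stored and current panoramas, and report those errors beside the raw ones. Credit edges or wavelets only where they beat the better pixel version at matching resolution and viewing conditions.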